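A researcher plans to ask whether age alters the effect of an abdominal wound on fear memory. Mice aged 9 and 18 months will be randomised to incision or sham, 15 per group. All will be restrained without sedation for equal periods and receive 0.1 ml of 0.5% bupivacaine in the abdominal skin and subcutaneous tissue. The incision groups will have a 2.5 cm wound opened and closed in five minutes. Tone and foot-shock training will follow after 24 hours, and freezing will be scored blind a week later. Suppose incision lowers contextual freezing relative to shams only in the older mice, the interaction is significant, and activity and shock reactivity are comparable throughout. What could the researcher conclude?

The bupivacaine is worth tracing first, since absorbed drug could affect an older brain. Each mouse receives 0.5 mg, roughly 15 mg/kg, which is high enough to merit veterinary review. It passes from the tissue into blood, is metabolised by the liver and should be largely gone by training at 24 hours. Shams of the same age receive the same dose, so a drug effect alone cannot explain the difference. Cutting might speed absorption or let some solution escape, but that shift would have to cause lasting impairment selectively in older mice. Without signs of acute toxicity, this is an unlikely explanation.

Next, follow the memory from shock to score. The mouse must feel the shock, encode the context, retain the association and express it as freezing. Wound pain could interfere with sensation or movement, but it would need to do so enough to change freezing while leaving shock reactivity and activity comparable. That is improbable, particularly with testing a week later. Restraint is matched, and any additional stress or inflammation from the wound is part of the treatment being tested.

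You could conclude that, under local anaesthesia and restraint, an abdominal wound impairs contextual fear memory more at 18 months than at 9 months, and that general anaesthesia is not required for this effect. The significant interaction supports the age dependence, although it does not prove that younger mice are wholly unaffected. Because surgery preceded training, the deficit could lie in learning, consolidation or retrieval, and preserved tone freezing would suggest that it is specific to context.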